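Some colon macrophages in mice display CD11c and CD24, as dendritic cells do, and lack the macrophage marker CD64. Standard gating therefore files them as dendritic cells, whose numbers are exaggerated and whose apparent functions are distorted.

Likewise, CD4 is absent from mouse B cells but present on most marginal zone B cells in rat spleen. A borrowed antibody panel counts these as T cells. Both rules fail on populations that their original testing never covered.

**Exercise**

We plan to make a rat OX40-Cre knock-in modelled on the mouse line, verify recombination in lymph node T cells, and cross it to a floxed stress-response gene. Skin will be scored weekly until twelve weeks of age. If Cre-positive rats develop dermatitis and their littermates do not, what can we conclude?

**Solution**

Selectivity would be assumed in a new species and organ, where additional cells may qualify. Cre activity replaces the antibody rule, and keratinocytes could be the miscounted cells. We could conclude that deletion somewhere causes dermatitis, but blaming T cells might credit them with an epidermal defect.

The mouse knock-in recombines extensively in healthy epidermis and hair follicles, giving a combined knockout. Whether a rat line would is unknown. Examine reporter expression in healthy rat skin, and measure deletion in sorted keratinocytes. If it occurs, transplant mutant marrow into Cre-negative hosts, and wild-type marrow into mutants, with matching controls. Disease caused by deletion in T cells should follow the donor.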